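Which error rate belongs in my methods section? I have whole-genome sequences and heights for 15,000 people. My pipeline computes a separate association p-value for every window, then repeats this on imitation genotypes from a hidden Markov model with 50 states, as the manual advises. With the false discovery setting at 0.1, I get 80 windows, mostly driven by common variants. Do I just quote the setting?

Quote it as a nominal target and say that the true rate may be higher, unless you calibrate it.

The guarantee assumes that your imitations, which are knockoffs, faithfully mimic the dependence among real variants. A fitted hidden Markov model only approximates it. Combined with marginal p-values, it can let through too many false windows, and neither 50 states nor common variants rule that out. No general correction factor is available. Whether joint scores such as lasso coefficients suffer likewise is not established, so each pairing of generator and score needs its own validation.

I would regenerate by sequential regression, which tends to hold the target with your kind of score. Cluster near-duplicate variants, then visit each variant in order, modeling its dosage from correlated neighbors beyond its cluster plus their completed knockoffs. Its knockoff is the prediction plus permuted residuals.

Confirm that correlations across clusters survive swapping one variant for its knockoff. Next, analyze several hundred simulated traits whose causal variants you choose. For each, compute false windows divided by max(1, selected windows). The mean is the rate to report beside your target.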